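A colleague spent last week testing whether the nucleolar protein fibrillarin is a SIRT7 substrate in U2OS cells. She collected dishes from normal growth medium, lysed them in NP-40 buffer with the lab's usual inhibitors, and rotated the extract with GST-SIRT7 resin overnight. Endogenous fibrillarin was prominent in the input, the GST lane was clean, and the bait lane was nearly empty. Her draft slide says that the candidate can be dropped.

The conclusion is premature. Her input establishes that fibrillarin was extracted, but says nothing about its acylation. Sirtuins were active until harvest and may have converted most of it to a product that the bait binds weakly. No inhibitor cocktail in the tube can reverse that.

She should repeat the experiment with cells grown for their last 24 hours in 10 mM nicotinamide, so that modified protein can accumulate, and with matched dishes given only vehicle. For each condition, she should incubate about 500 µg of extract with 30 µg of bait overnight at 4°C, omitting NAD⁺ and retaining the GST control. After five washes, each bound band should be judged against its own input, as treatment may shift fibrillarin abundance.

This exposure has little validation across substrates. She should therefore monitor cell health and probe immunoprecipitated fibrillarin for several acyl groups, adjusting the treatment if none rises. If capture improves, the candidate deserves a direct deacylation assay, because nicotinamide is not specific to SIRT7. For now, the slide should say that no binding was detected from untreated cells.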